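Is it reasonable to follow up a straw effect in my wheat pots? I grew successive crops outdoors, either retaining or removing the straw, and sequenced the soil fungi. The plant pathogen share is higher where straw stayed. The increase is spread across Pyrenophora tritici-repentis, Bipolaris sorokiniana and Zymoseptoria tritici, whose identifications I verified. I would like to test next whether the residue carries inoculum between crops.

Best answer: Yes, go ahead. A guild total can mislead when its change comes mostly from a fungus of some overlooked plant, such as moss left in weeded pots. That calls for checking hosts and reanalysing without the fungus before suggesting a mechanism. Your increase, however, is shared among three established wheat pathogens, so that explanation does not apply.

Report the rise in their relative abundance, with its confidence interval. All three can survive on residue, so grow fresh wheat with untreated straw, sterilised straw or none, and score disease.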